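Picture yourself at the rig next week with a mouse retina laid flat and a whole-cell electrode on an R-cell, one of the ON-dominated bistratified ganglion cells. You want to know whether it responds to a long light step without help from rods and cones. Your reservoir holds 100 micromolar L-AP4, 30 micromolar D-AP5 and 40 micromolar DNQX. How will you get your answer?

Add one micromolar ACET to those three before you interpret anything. Why a fourth drug? This cell has hidden OFF input. Give L-AP4 alone and its depolarization turns into a hyperpolarization. Add the other two and the sharp dips at onset and offset shrink greatly, yet the cell still sits a little below baseline for as long as the light stays on. It may burst when the light ends. You could easily credit melanopsin or gap junctions, but you are still watching the OFF pathway. ACET removes most of that signal by blocking GluK1 kainate receptors, probably where cones contact OFF bipolar cells.

Not every lab gets the same result, so watch the voltage yourself on both sides of the addition. Give fifteen-second steps at several intensities, follow the bottom edge of the trace, and compare the last five seconds with baseline. The leak hardly cares how bright the light is. Keep a few cells in three drugs equally long, so elapsed time can't fool you. Then answer your question from the traces with ACET present.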